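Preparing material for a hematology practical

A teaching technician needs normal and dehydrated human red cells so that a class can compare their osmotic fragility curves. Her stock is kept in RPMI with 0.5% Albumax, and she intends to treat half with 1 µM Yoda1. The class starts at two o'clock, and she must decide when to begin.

She should begin the previous afternoon. In this medium at 37 °C, detectable dehydration takes about 6 hours, so cells dosed at lunchtime would give the class two overlapping curves. The same dose works within 30 minutes in buffered saline with 2 mM calcium, which provides both a positive control and a quicker alternative. These timings rest on limited evidence, so she should rehearse, comparing treated and vehicle cells at 0.5, 3, 6 and 24 hours. She can then choose an incubation that clearly lowers the tonicity at which half the cells lyse.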